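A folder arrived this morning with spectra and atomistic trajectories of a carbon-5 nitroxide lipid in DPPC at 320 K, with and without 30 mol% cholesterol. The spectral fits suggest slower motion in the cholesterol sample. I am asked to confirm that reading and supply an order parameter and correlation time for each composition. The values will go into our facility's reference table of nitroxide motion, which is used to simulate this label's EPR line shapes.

I would worry if these times were going to stand for the unlabelled lipids. In simulated fluid DPPC, cholesterol can slow an upper-chain label about twofold while the host segment becomes more ordered with hardly any change in its time. Borrowing the label's slowdown then exaggerates the host's response.

This table, however, describes the nitroxide, and the nitroxide is what produces the spectrum. Nothing is being transferred to another molecule, so the usual reading applies and I can analyse the label directly.

1. I'll discard the equilibration period. For every probe in each remaining frame, I'll take the cross product of the two N–C bonds and normalise it to get u.

2. For each composition, I'll calculate C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2, averaging over probes and time origins.

3. I'll confirm that each curve levels off. If it is still falling, I need longer runs before trusting the parameters.

4. I'll fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². The table gets S as the order parameter and wτ1 + (1 − w)τ2 as the effective time.

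5. I'll predict spectra from the trajectories, adding probes until the line shape stops changing, and overlay them on the measured spectra.

6. I'll record the lipid, label position, temperature, cholesterol fraction and force field beside each entry.

The size of cholesterol's effect varies between labs, and some labels mainly gain order, so the overlay is my check that these numbers suit our samples. If the spectra match and the fitted time is longer with cholesterol, I'll report that cholesterol slows this label and enter the values as they stand.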